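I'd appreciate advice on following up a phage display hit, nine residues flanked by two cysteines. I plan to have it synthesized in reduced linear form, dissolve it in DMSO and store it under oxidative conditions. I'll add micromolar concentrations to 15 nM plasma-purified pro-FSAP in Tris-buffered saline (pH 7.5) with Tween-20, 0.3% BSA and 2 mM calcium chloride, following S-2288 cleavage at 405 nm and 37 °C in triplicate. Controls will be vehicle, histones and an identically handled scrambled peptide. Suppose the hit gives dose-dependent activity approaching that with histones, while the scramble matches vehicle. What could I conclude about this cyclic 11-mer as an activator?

My first question is what will actually be in the tube. DMSO oxidizes thiols, but it doesn't choose their partners. In a concentrated stock, probably millimolar, ring closure competes with bonding between chains, so I'd expect cyclic monomer alongside parallel and antiparallel dimers and larger oligomers.

Could those matter? Pro-FSAP autoactivates, and activators such as histones and polyanions promote this by bringing zymogen molecules together. A dimer carrying two binding motifs could do that, while a monomer might bind without activating. The phage also probably displayed several copies. At 10 µM peptide, just 1% of chains in dimers gives 50 nM dimer, already above the 15 nM zymogen, and autoactivation amplifies the effect. I'd expect at least that much dimer.

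The scramble doesn't settle this, because its multimers lack the binding sequence too. Nor does dose dependence, since every species rises together. Direct S-2288 cleavage by such a short peptide is implausible, so I'd trust that the signal reflects FSAP activity.

I would conclude that the oxidized preparation activates pro-FSAP in a sequence-dependent way, but I couldn't credit the cyclic 11-mer. Multimers could well carry all the activity. I'd separate the stock by HPLC, identify fractions by mass spectrometry and assay each fresh, alongside monomer cyclized at high dilution and purified, and a cysteine-alkylated linear control. Losing activity on reduction wouldn't distinguish them, since it destroys both rings and dimers. Only activity in verified pure monomer would support the claim.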